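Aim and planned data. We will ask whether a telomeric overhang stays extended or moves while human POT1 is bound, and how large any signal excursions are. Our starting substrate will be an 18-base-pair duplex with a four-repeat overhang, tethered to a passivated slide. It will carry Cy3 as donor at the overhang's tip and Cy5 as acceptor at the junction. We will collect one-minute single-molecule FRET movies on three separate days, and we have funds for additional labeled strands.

Our conclusions will rest on individual traces. For human POT1 on four repeats, the pooled histogram shows a stable low peak while over half the molecules fluctuate, so it would wrongly suggest a fixed, extended overhang.

1. Trace inspection. Starting with the junction construct, we will wash out free protein and examine about 300 traces at 100 ms per frame, which resolves POT1's typically subsecond spikes. An event will count only if donor and acceptor intensities change in opposite directions.

2. Continued binding. We will compare traces with bare DNA, titrate POT1 from 1 to 50 nM with free protein present, and challenge complexes for 30 minutes with ten-fold excess competitor DNA. We will call the complex mobile if fluctuations are independent of concentration and the bound signal persists. Otherwise, we will treat them as possible binding and unbinding.

3. Acceptor placement. We will keep the tip donor and move the acceptor 4.5 base pairs inside the duplex. In this complex, the junction label detects the motion, but the inner label roughly doubles the largest upward swings. We will not order a 7.5-base-pair version, which gives no wider range than the junction. The same inspection and controls will apply to the new construct.

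4. Swing size. The bound baseline shifts with placement, so we will measure it for each construct and express every swing as peak FRET minus that baseline.

5. Interpretation. The tip probably loops back closest to the inner site, although dye orientation or surroundings could also account for the larger swings. We will swap the dyes or measure fluorescence anisotropy before assigning distances or locations.

6. Reporting. If both constructs are quiet, we will state that no motion was detected with these labels at 100 ms. Otherwise, we will report the fraction of fluctuating molecules and their swing sizes, using the inner construct as our primary measurement.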